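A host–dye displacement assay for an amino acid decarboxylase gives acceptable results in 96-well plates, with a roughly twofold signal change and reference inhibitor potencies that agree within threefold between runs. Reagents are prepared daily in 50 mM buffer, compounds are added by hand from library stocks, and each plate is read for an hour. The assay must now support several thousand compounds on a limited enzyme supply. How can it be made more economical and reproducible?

Move to low-volume 384-well plates with automated dispensing, which should cut enzyme use per well about five to ten times.

1. Widen the signal window first. Try 10 to 20 mM buffer, since buffer cations compete for many hosts, then retitrate host and dye and check that pH holds.
2. Use about 20 µL in black, nonbinding plates, sealed and spun, at a fixed temperature.
3. Choose the least enzyme that gives a reliable linear rate, with substrate near Km and sufficient cofactor. Longer incubation saves enzyme if it stays stable.
4. Freeze single-use aliquots from one pooled enzyme batch, and prepare other stable reagents in bulk.
5. Transfer compounds by pin tool or acoustic dispenser, or by multichannel pipette if necessary. Keep DMSO low and matched, and titrate it against your reporter before fixing transfer volumes, because it can displace dye and shrink the window. Cucurbit[6]uril with the dye DSMI may tolerate only about 0.005%, which can mean using aqueous stocks or diluting the reaction into the reporter.
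6. Include 16 uninhibited and 16 fully inhibited wells per plate, plus a reference curve each run. Aim for Z′ above 0.5 in a pilot on three separate days.
7. Screen once at about 10 µM. Read before starting the reaction to flag interference, then at a few early times so plates can share the reader.

Retest hits in dose response and against product plus reporter without enzyme, then confirm the best by HPLC. Budget roughly 30% extra enzyme for dead volume and repeats.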